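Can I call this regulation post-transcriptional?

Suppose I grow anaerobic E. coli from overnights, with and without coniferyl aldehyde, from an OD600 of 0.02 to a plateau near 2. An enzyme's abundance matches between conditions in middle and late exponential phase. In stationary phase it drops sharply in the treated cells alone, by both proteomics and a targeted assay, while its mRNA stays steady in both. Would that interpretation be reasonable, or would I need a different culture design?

Go ahead with the post-transcriptional interpretation, and keep your design.

The time to hesitate is one or two doublings after inoculation, when a quarter to half of the biomass comes from the starter. A transcript can then be induced while its protein looks equally abundant in both conditions, probably because the control still holds protein from its overnight. That situation calls for assaying the inocula and sampling after more than fivefold growth.

Your cultures would have grown about a hundredfold, leaving the inoculum at roughly one percent of the biomass. More decisively, the enzyme matches during growth and only afterward falls in one condition. Starter protein cannot produce that new drop. With steady mRNA, there is no recent transcript change for the protein to trail, and ratio compression would only make a difference look smaller.

Since stationary cells dilute very little, a sharp fall points toward removal of the protein, although abundance alone will not identify the route. Report a treatment-dependent post-transcriptional decrease, and put the enzyme forward for a stability assay.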